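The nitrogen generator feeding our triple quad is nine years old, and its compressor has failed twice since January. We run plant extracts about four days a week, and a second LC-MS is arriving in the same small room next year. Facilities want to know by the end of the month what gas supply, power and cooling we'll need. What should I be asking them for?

Ask for a replacement nitrogen supply sized for both instruments, dedicated circuits for each, and cooling that runs around the clock. After two failures at nine years old, I'd replace the generator now. These are planning figures, to be confirmed against both vendors' site preparation guides.

1. For nitrogen, allow roughly 20 to 35 L/min per instrument at about 7 bar, plus 25% headroom, so around 80 to 90 L/min overall. Purity requirements are typically 95 to 99.5%. Some sources need more flow or separate zero air, and collision gas usually needs its own cylinder.
2. Put the compressor outside the room if possible, to remove heat and noise. If the building has reliable, dry, oil-free compressed air, a membrane generator running from it is the simplest choice. Otherwise, use duplicate compressors or one generator per instrument, so a failure doesn't stop both.
3. Request a backup connection with automatic changeover to a liquid nitrogen dewar. A standard cylinder lasts only a few hours at these flows.
4. For power, allow one or two dedicated 200 to 240 V circuits per MS, at 16 to 30 A depending on model, plus separate circuits for the compressor, LCs and computers. Add an online UPS of about 6 kVA per system, ideally on emergency power.
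5. For cooling, budget 3 to 5 kW per complete system and 1 to 2 kW per compressor in the room, or roughly 10 to 14 kW overall. Ask for 20 to 22 °C, stable within 2 °C, including weekends, with vents directed away from the instruments.
6. Include separate exhaust lines for the sources and roughing pumps, and an oxygen depletion assessment, with an alarm if you keep a dewar in that small room.

If the second instrument hasn't been chosen, give facilities the figures for the most demanding candidate. Have them check door widths, bench loading and service clearance on the same visit.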